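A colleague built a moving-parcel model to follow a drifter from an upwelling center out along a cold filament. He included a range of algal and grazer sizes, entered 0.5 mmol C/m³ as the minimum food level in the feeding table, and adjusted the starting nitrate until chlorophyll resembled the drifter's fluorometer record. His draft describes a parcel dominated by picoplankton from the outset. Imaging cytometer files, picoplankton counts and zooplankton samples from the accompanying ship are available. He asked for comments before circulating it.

The picoplankton conclusion should wait, because the feeding table may have produced it. Every grazer, whatever its size, stops eating at the same food concentration. This probably overprotects the smallest algae, which also compete best for nutrients. They can then outrank diatoms even in freshly upwelled water. Following a parcel instead of using a fixed grid leaves that biology unchanged, and agreement with a fluorometer cannot reveal the error.

The essential revision is to replace the constant with a threshold that grows with the grazer. Use T = a·V^0.27 mmol C/m³, with body volume V in µm³, starting from a = 0.012. On this scale, his 0.5 suits a grazer of about 10⁶ µm³. One of 10³ µm³ should go on feeding down to roughly 0.08, so his small grazers are quitting much too early. Trying another constant or a wider prey-size preference would leave the lack of size dependence untouched.

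At each time step, he should total each grazer's preference-weighted prey as F and subtract the threshold from that total, giving X = max(F − T, 0). Ingestion per unit grazer biomass is then gmax·X/(X + k)·(1 − exp(−ΛX)), where gmax is the maximum rate, k is the half-saturation constant and Λ equals 1 m³/mmol C. That intake is apportioned among the prey by their contributions to F.

He should make three otherwise identical runs, using a = 0.012, a = 0.025 and the original constant. The higher coefficient favors larger plankton, while the lower is closer to the few feeding measurements available. The ship's samples should decide between them, through carbon by group, the order in which groups peak along the track and zooplankton carbon relative to phytoplankton carbon. Nitrate can be retuned once that choice is made.

The draft should acknowledge that the size rule has support from only one model and region. It may thin out the grazer classes and still fail to sustain the largest diatoms, so he should inspect both in his output.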